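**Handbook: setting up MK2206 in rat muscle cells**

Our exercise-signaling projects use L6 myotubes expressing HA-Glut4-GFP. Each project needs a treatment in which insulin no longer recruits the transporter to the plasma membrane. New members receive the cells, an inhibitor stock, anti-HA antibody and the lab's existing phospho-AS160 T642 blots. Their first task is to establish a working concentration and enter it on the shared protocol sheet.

The customary approach is to add inhibitor until the phospho-AS160 band disappears. This can overdose cells, because recruitment may stop while the band is still prominent.

1. Starve for two hours, apply vehicle or 0.01–10 µM MK2206 in half-log steps for 60 minutes, then incubate for 30 minutes with or without your project's insulin concentration. Unstimulated partners reveal shifts in baseline.
2. Stain HA without detergent and record background-corrected HA/GFP in three or more experiments. This measures surface transporter while allowing for expression differences.
3. Divide each dose's insulin-induced gain by the vehicle gain. Keep the lowest dose meeting a limit agreed in advance, such as 10%, even if its band persists. Extra drug adds risk once recruitment has stopped.
4. Repeat that dose in cells with near-endogenous Akt2-W80A, and require normal recruitment. This mutant resists MK2206, so recovery implicates Akt. Above 1 µM, its resistance is uncertain.
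5. Graph recruitment beside band intensity. This guidance comes from mouse adipocytes at 1 nM insulin, and other groups' findings vary, so it needs checking in myotubes.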